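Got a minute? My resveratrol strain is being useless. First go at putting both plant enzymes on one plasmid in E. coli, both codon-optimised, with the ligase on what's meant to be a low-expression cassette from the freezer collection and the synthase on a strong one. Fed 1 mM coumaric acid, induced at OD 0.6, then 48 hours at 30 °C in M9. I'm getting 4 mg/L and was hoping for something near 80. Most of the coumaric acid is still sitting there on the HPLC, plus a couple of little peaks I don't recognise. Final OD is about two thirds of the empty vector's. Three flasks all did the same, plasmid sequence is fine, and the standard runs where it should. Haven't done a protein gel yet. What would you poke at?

My bet is too little active synthase. Coumaroyl-CoA would then accumulate, which could explain the poor growth.

1. Run total and soluble fractions on a gel. If the synthase is insoluble, induce more gently at 20 to 25 °C.
2. Check the ligase band too, since cassette strength depends on the insert. If it's heavy, weaken it. If it's invisible, assay lysate for coumaroyl-CoA formation at 333 nm before strengthening it. If you retune by start codon, randomize the ligase's own and screen for titre, since codon rankings can change between genes.
3. Test malonyl-CoA supply with about 50 µM cerulenin, added a few hours after induction. If titre jumps, add matB/matC plus malonate.

Get LC-MS on those peaks. Bisnoryangonin or coumaroyltriacetic acid lactone would mean the ligase works and the synthase is derailing, while cis-resveratrol suggests light exposure. Next run, split the feed and extract whole broth with ethyl acetate.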